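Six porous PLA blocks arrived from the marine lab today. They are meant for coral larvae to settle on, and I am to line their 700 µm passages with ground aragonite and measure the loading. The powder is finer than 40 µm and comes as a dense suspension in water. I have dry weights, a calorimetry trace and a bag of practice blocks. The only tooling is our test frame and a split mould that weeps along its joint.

My instinct with delicate parts is to use a few millimetres per minute, but here that risks a scant coating. The grains fit easily through the passages. The trouble is that a long squeeze probably bleeds water through the joint until the suspension can no longer carry them in. Hitting the chosen load would tell me nothing about that.

So I will find the yield point on a practice block, set a limit beneath it, and go directly there at around 180 mm/min. Any overshoot gets handled with an earlier cutoff.

The recommended 100–200 mm/min has only early support, from a single system, and my powder and mould differ. Before using the real blocks, I will try 5, 50, 100, 200 and 300 mm/min with one force and one oven schedule, then settle where uptake flattens.

Each block will be heated just past its melting peak while still buried in powder, then cooled, sonicated in water for 30 minutes and dried. Loading is the weight increase over the finished weight. I will also saw one through to see whether aragonite reached the core.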